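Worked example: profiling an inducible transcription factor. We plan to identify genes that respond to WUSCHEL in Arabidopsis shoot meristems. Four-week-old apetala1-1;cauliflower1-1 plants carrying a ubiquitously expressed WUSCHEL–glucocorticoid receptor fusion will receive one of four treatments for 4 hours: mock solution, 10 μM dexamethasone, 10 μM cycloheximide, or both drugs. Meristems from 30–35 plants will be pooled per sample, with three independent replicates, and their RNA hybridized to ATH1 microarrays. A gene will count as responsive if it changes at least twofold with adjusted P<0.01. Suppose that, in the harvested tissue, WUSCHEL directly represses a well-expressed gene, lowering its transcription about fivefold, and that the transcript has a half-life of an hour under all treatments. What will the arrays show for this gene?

Dexamethasone releases the existing fusion protein to enter the nucleus, so repression can begin without new protein synthesis. The arrays measure accumulated RNA, however, which raises the question of whether four hours is long enough for the old transcripts to disappear.

Transcription falls to 0.2 of its original rate, and the RNA approaches that new level with a one-hour half-life. After four half-lives, the fraction remaining is 0.2 + 0.8 × 1/16 = 0.25, a fourfold decrease. Even if drug uptake and nuclear entry took a full hour, it would be 0.2 + 0.8 × 1/8 = 0.30, or about 3.3-fold. The lag therefore leaves the change well beyond the twofold cutoff. A well-expressed gene should remain above array background, and three pooled replicates should ordinarily detect a change of this size at adjusted P<0.01, even with some compression of the ratio.

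Cycloheximide blocks the production of intermediate regulators, but direct repression uses WUSCHEL that is already present. Since the half-life is the same under all treatments, the same calculation applies when both drugs are compared with cycloheximide alone.

The gene should be called responsive and downregulated, with a signal roughly three- to fourfold lower (a log2 ratio of about −1.7 to −2) both in dexamethasone versus mock and in dexamethasone plus cycloheximide versus cycloheximide alone. This is the pattern expected of a directly repressed target.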